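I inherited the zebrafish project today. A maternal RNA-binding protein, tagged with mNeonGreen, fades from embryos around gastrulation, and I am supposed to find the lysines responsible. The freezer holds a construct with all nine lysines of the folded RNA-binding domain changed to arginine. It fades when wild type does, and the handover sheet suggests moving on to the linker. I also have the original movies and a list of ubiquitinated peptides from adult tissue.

Can I really cross off that domain? Nine changes went in together. One could protect the protein while the others cancel the benefit, perhaps by weakening the fold or opening another disposal route. Arginine preserves charge, but that does not make it harmless. Evidence for such masking is thin, so I need to test it here without assuming the site is in this domain.

My first job is to rank lysines using the peptide list, which is useful even though it comes from adults. I will make the best candidates as single mutants, including those already covered by the freezer construct. I will also combine them in one small set, changing as little of the fold as possible.

Meanwhile, I can measure starting brightness in the early movie frames. If the old mutant was already faint, its disappearance tells me very little. If it was bright, I still need the singles.

For each independent line, I will count the fraction of cells still fluorescent at matched stages. If the set persists, I will compare its likeliest site alone against the remaining sites together. If no single works, small combinations come next.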